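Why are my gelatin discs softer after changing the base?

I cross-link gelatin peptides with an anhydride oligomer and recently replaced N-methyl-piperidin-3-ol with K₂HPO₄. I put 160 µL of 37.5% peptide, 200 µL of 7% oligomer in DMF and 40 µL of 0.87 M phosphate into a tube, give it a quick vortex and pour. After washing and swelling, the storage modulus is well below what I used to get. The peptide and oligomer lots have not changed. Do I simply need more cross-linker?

Keep your amounts and fix the order of addition first. K₂HPO₄ at that strength creates a white precipitate where it meets the peptide. Your oligomer is already in the tube, so cross-linking probably starts before the precipitate has gone, leaving a patchy, weak gel. Extra cross-linker would not remove that unevenness.

Put the 40 µL of phosphate into the 160 µL of peptide with nothing else present. Expect it to turn white, and resist cutting the dose, since the base keeps the amines reactive. Mix well for 30 s at the very least, and do not move on until it is fully transparent. Then add your 200 µL of oligomer, start a timer, vortex for 5 s and pour right away.

Phosphate gels take roughly three times longer to set, so use a spare disc to choose your curing time. You should then get about your old stiffness. This fix has not been checked across many formulations, so run an organic-base control alongside and compare swollen modulus, water content and salt-corrected dry mass after washing.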